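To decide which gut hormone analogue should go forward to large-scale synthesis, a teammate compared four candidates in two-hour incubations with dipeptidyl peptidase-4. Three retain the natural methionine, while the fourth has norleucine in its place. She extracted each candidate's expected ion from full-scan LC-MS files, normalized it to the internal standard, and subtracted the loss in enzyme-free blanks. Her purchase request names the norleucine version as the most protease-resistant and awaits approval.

Hold the order, because this ranking may reward resistance to oxidation. The methionine candidates could be approaching half oxidized by the final sample, and her extraction treats those uncut molecules as destroyed. Blank subtraction is unreliable here, as oxidation may differ once the enzyme stock is added. Return to the files and extract each full-length oxidized form, spaced 16/z above the parent per oxygen at charge z. Pool those areas with the parent's, normalize to the standard, and rank by the fraction of the starting pool retained. Weigh oxidation separately when choosing what to buy.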